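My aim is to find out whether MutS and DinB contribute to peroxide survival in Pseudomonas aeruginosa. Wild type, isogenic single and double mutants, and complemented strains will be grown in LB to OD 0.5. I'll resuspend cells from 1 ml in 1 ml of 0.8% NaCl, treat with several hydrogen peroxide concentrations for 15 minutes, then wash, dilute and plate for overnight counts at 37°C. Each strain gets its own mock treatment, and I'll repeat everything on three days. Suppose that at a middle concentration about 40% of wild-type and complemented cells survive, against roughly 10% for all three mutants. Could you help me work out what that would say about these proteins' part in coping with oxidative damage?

Let's start with the size of the effect. Losing either protein takes survival from 40% to 10%, a factor of four. If the two acted independently, we would expect the double mutant to fall another fourfold, to about 2.5%. We see 10%, so the second loss adds nothing detectable.

Now, does the peroxide last? At OD 0.5 we have roughly 3 × 10^8 cells per ml, and P. aeruginosa is rich in catalase, so much of the dose could disappear within minutes. Our 15-minute treatment is probably a declining pulse. Could the mutants simply receive more of it? With simple exponential killing, 40% and 10% survival correspond to 0.9 and 2.3 natural-log units, so they would need about 2.5 times the exposure, or somewhat less if the curve has a shoulder. Matching isogenic cultures by OD should leave density differences of only roughly 10 to 20%, and neither protein is a peroxide scavenger. Depletion therefore affects what the nominal dose means, but is unlikely to create our ranking.

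Next, could 10% be a floor that hides a more sensitive double mutant? We still have around 3 × 10^7 survivors per ml, far above the counting limit, and a tolerant fraction that large is unlikely in exponential culture. Our higher concentrations already check this, since the three mutants should keep falling together.

We might also wonder about secondary mutations, because mutS strains are mutators. But restoring the gene would not reverse those, and complementation brings survival back to 40%.

So we can conclude that MutS and DinB each contribute to peroxide survival, by about fourfold at this dose. The double mutant's resemblance to the singles suggests that they work in a shared pathway, plausibly repairing or tolerating oxidative DNA damage. Survival alone does not tell us their order, which lesions they handle, or whether they interact physically.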